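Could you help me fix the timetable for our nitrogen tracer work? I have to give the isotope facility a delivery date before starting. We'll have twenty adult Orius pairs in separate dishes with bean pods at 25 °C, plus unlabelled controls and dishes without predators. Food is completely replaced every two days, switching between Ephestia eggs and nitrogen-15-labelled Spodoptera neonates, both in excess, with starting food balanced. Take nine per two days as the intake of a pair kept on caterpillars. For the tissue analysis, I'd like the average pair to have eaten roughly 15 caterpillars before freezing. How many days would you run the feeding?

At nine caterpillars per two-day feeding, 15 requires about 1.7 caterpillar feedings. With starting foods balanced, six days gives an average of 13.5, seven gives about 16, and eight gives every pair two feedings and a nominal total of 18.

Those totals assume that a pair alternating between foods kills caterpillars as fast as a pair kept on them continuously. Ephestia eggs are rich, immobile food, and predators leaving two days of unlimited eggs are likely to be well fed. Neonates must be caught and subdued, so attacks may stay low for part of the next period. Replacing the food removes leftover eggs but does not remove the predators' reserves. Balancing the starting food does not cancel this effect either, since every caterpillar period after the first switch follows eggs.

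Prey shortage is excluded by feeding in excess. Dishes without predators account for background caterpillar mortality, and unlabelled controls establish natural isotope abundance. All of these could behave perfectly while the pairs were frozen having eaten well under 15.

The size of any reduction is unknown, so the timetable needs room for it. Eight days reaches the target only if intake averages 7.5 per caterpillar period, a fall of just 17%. How large could the fall be? A predator that is hungry again within hours would lose little feeding time, while one that can coast for two days might hardly attack at all. The stated facts fit either, so calculation alone cannot supply a safe allowance.

The guide here is empirical and rests on a narrow base. When rich eggs return every other period, Orius pairs can take roughly a third of the caterpillars they would eat on caterpillars alone. Applied to your nine, that is about three per caterpillar period. Reaching 15 would take five such periods and five on eggs, whichever food comes first. Your pairs may eat faster, but frozen samples can wait for delivery, so a date based on the slow rate also covers that outcome.

Schedule twenty days of feeding, and give the facility a date based on that plus sample preparation. At each food change, count consumed caterpillars, corrected for mortality without predators. The first two cycles will show the actual rate, and you can freeze earlier if the cumulative mean reaches roughly 15.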